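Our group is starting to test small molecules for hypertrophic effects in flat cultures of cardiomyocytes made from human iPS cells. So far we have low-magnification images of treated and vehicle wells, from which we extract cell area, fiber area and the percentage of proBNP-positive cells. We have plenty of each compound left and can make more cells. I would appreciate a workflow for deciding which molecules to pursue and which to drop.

Most people would first pick the wells with larger cells or more proBNP and confirm those by qPCR. That loses moderate actives for good, because molecules that increase NPPA or NPPB transcripts two- to fivefold can escape both imaging readouts. A clear proBNP response to endothelin-1 offers little protection, as it shows only that a very strong stimulus is visible. Measure transcripts for every molecule before dropping any.

1. Use cultures at least 30 days old. If you work in 96-well plates, verify RNA yield beforehand.
2. Expose the cells to nontoxic concentrations for 24 hours without serum. Run vehicle, a strong control (100 nM endothelin-1) and a moderate control (10 nM bryostatin-1) alongside.
3. Quantify both NPPA and NPPB, because a weak agonist may move just one. Use ACTB and 18S as references.
4. For each target, take ΔCq as its Cq minus the mean reference Cq. The fold change is 2^−(ΔCq treated − ΔCq vehicle).
5. Repeat in four or five independent differentiations, averaging technical replicates so that each differentiation contributes one value.
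6. Choose a hit threshold from the scatter among vehicle samples. You can begin at 1.5-fold, although that figure has not been validated.
7. Pursue molecules that clearly exceed it on either gene. Drop one only when both controls worked and the upper confidence limits for both genes are below it. Repeat the rest.
8. For supporting evidence, image perinuclear proBNP at 24 hours, with brefeldin A for the final three, and cytoskeletal intensity and area at 48 hours. Allow images to exclude molecules only if they reliably detect bryostatin-1.

Do not make enlargement a condition for accepting a plate. Even endothelin-1 may leave cell area flat and reduce fiber area by about a fifth while staining brightens by about a third. The evidence for this pattern is narrow, so pilot the controls in your own line. Report transcript hits as hypertrophy-associated signaling, since they do not prove growth.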